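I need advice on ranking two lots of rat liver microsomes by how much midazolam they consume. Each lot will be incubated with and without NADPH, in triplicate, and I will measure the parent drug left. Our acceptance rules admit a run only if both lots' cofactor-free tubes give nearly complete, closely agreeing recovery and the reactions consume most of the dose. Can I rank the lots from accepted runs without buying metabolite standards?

You can. Parent depletion misleads when background loss rivals metabolism or is borrowed from a preparation that loses a different amount, as happens with tamoxifen in liver and hamster cell microsomes. Your accepted runs have small, reproducible losses in matched controls and far larger depletion, so background loss of any origin cannot explain the signal.

For each lot, calculate 100 × (parent without NADPH − parent with NADPH) / parent added. Skip the metabolite standards and rank the lots on those percentages, calling a tie if they differ only within replicate scatter.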